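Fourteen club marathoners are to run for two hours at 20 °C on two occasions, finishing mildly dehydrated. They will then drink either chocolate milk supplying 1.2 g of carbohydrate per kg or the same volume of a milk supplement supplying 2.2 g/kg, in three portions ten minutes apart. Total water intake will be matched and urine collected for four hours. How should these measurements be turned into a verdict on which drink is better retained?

Start with where the water goes. Let I be intake, U urine and S stool water over the collection period. Leaving aside losses through skin and breath, the fraction retained is

R = (I − U − S)/I.

The conventional figure is (I − U)/I, which equals R + S/I. It is therefore too high whenever stool water is passed. We cannot assume S is zero here. After a long run, flavoured milk carbohydrate is incompletely absorbed, even without known lactose intolerance. It holds water in the bowel, and diarrhoea occurs with both drinks, although some people have no symptoms.

Now take one runner, writing c for chocolate milk and s for the supplement. With equal intake,

R(s) − R(c) = [(U(c) − U(s)) − (S(s) − S(c))]/I.

The first difference is the supplement's urine saving, and the second is its extra stool water. The conventional calculation keeps only the first. Using the same runner twice eliminates the second only when both drinks cause the same stool water loss.

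Expect the saving to be roughly 130 ml, so one loose movement could rival it in an individual. The supplement causes more malabsorption, but evidence that it increases stool loss is thin, and it is not established that this erases the saving. The second term must be observed. Breath hydrogen cannot supply it, since that signals malabsorption without measuring water.

The steps follow from the equation. Record every bowel movement during the four hours, with consistency and approximate mass, counting none as zero. Calculate both differences for each runner, using stool mass as a rough guide to water, and average them. If stool goes unrecorded, label retention an upper bound.

When the extra stool is small beside the saving, keep the urine ranking. When it is of similar size, declare the ranking unresolved, unless you can measure S and calculate R itself.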